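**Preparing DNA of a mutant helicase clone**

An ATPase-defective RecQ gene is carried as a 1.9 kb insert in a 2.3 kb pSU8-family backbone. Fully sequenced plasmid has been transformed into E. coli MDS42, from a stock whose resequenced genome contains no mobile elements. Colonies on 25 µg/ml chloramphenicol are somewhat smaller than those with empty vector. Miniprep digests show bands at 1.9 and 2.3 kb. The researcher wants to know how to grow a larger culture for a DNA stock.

Continue with the usual 25 µg/ml chloramphenicol.

The dose becomes a special concern when a pSU8 or pSW vector carries a burdensome insert in a host containing IS10. Routine selection can then enrich plasmids with that element just upstream of cat, enlarging the backbone by 1.3 kb, and starting at about 10 µg/ml reduces the risk. That process needs a source of IS10. Here the host stock has been shown by sequencing to lack mobile elements, which is stronger evidence than a listed genotype. The incoming plasmid was also sequenced in full. There is therefore no reason on this account to lower the dose or compare doses over serial passages.

The ordinary procedure is sufficient.

1. Pick two or three well-isolated colonies of typical size from a fresh plate. Avoid unusually large ones, which may have lost insert function.
2. Grow each in a few millilitres of LB with 25 µg/ml chloramphenicol. Include untransformed cells in a separate tube to confirm that the antibiotic works.
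3. Miniprep part of each starter and digest it. Choose a clone giving the expected 1.9 and 2.3 kb bands, and freeze a glycerol stock.
4. Dilute that starter about 1:1000 into fresh selective medium, using the volume recommended for the purification kit. Shake at 37 °C overnight, allowing for somewhat slower growth.
5. Harvest the cells, purify the plasmid and measure its concentration.
6. Digest the final preparation beside the starting DNA, running the gel long enough to separate the two bands. Sequence the insert to confirm that the intended mutation remains.

The small colonies are consistent with a modest cost of carrying the mutant gene. Deletions and point mutations remain possible in any host, which is why the normal final checks are retained. If the digest and sequence match the design, the stock is ready to use.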